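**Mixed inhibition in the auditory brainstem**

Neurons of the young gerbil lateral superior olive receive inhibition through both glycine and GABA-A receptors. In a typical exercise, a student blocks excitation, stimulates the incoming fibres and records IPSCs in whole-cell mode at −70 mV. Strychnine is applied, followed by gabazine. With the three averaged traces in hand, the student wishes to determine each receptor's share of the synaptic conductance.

These traces establish only the shares of current at −70 mV. Current equals conductance multiplied by distance from reversal, and that distance need not be common to the two receptors. Despite dialysis, their reversals may be separated by 10–15 mV and fall up to about 30 mV below the Nernst value for chloride. Whichever lies nearer the holding potential can be underestimated severalfold.

The comparison should therefore rest on slopes. With caesium and QX-314 in the pipette, evoke IPSCs at 10 mV intervals from −105 to +15 mV under each drug condition. Subtract the baseline and average a fixed, stated window. From each command, deduct the junction potential and the drop across the uncompensated series resistance. Fit splines, then subtract the strychnine relation from the control relation to isolate glycine. Provided gabazine abolishes it, the strychnine-resistant relation is GABA-A. Its slope at −60 mV, divided by the sum of both slopes there, is that cell's GABA share.

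Evidence for unequal reversals varies among laboratories. Compare the two zero crossings in every cell, and accept simple current ratios where they agree.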